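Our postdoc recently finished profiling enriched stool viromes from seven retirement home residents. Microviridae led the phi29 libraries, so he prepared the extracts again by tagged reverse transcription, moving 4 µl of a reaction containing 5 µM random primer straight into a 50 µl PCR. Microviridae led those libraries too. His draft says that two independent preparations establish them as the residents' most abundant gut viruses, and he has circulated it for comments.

The conclusion goes beyond the data, because this outcome would be unsurprising even if Microviridae were heavily overrepresented. His second preparation is sequence-independent single-primer amplification (SISPA). Run this way on enriched stool, it can yield as large a Microviridae share as phi29, despite lacking a second-strand step.

The two methods may share a preference for single-stranded DNA. Such genomes can be primed and copied by reverse transcriptase at temperatures that leave duplexes closed. His PCR also received up to 5 µM × 4 µl / 50 µl = 0.4 µM tagged random primer, enough to tag the opposite end. This explanation remains untested, and other groups have had mixed results, so he should measure the bias directly.

He should add equal genome copies of distinguishable single- and double-stranded controls to spare extract, repeat both preparations, and compare the controls' mean coverage. Quantitative PCR on unamplified extract would then check the leading phages of each genome type. Until then, the draft should say only that Microviridae dominated both sets of amplified libraries.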